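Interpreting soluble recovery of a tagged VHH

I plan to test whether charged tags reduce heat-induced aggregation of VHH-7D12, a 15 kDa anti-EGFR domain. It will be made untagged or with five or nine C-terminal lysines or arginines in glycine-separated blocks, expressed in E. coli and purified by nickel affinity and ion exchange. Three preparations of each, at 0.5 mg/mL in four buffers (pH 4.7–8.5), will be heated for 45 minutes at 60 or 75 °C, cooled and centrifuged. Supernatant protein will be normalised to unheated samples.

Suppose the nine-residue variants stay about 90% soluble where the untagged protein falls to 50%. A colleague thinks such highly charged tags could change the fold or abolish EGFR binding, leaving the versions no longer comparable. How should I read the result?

Heating partly or fully unfolds a VHH, exposing hydrophobic surfaces that can stick together before the domain refolds. Centrifugation removes the resulting large aggregates, so supernatant protein relative to an unheated sample measures how much escaped precipitation. A lysine or arginine tail adds positive charge, which can make the molecules repel one another while they are unfolded.

Your colleague's concern would undermine the comparison if the tag turned the domain into a substantially different, already misfolded protein. That is unlikely for a short, flexible tail at the C-terminus, which lies at the opposite end of the domain from the binding loops and routinely tolerates peptide tags. The core sequence is identical in every variant, and each is normalised to its own unheated sample. Binding also plays no part in this measurement, so even a change in EGFR affinity would leave the difference in precipitation intact.

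Read the result as showing that the nine-residue tags reduce heat-induced insoluble aggregation under those conditions. The loss falls from about 50% to 10%, roughly fivefold, and soluble recovery rises 1.8-fold. Report this for each buffer and temperature with the spread across your three preparations, and use the five-residue variants to see whether protection increases with charge. Retained EGFR binding after heating would be a separate claim with its own assay, and your solubility conclusion does not depend on it.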